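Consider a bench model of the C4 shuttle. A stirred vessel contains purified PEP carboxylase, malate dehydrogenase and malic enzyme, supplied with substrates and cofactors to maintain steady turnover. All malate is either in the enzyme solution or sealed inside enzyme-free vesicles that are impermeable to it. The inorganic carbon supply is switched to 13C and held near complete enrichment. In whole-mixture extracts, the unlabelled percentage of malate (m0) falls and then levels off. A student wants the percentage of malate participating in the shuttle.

Take 100 minus the plateau m0 as the participating percentage. Correct for natural isotope abundance, confirm that successive late samples agree, and average them within each run. A plateau at 60%, for example, would mean that 40% participates. Multiply that fraction by total malate to obtain the amount, and use independent runs to estimate the uncertainty.

In an intact leaf, this calculation gives only an upper bound, because malate outside photosynthesis can label over minutes and contribute to the plateau. There, one regresses malate m0 on aspartate m0 across individual samples from the first 20 seconds and subtracts the intercept from 100. Experience with leaves is mixed, so the two estimates should be compared on the same material.

The vessel, however, has no slowly labelling pool. Dissolved malate is well mixed with the shuttle enzymes, while enclosed malate can neither escape nor react. Every labelled molecule therefore belongs to the participating pool. The plateau answers the student's question directly, and there is no need for an aspartate reference or rapid early sampling.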